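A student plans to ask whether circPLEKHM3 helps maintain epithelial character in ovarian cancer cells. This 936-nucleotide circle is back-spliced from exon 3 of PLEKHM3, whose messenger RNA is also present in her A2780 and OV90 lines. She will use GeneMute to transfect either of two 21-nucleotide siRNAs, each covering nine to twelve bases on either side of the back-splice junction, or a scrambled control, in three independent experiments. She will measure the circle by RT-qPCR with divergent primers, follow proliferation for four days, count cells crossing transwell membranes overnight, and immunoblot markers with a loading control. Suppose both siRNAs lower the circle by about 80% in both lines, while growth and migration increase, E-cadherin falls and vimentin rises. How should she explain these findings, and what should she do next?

Let's draw the circle beside the linear message. Both contain exon 3, but only the circle joins that exon's end to its beginning. Could our siRNAs also silence the message? Each matches it over only nine to twelve consecutive bases, whereas efficient Argonaute cleavage needs pairing through the seed, across the centre and some way beyond. A half-match might give mild microRNA-like repression, but such sites work poorly in coding sequence. We would need substantial loss of PLEKHM3 protein to explain the phenotype that way, and this is unlikely here.

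What about unrelated targets? Our two siRNAs necessarily overlap, so they are less independent than we would like. Still, shifting a guide by even a few bases changes its seed and much of its off-target repertoire. For both to produce the same growth, migration and marker changes in two lines by accident would be a considerable coincidence.

Could faster growth inflate the transwell count? If we suppose that doubling time shortens from 24 to 20 hours, a 16-hour assay gives us only roughly 10% more cells. That matters for a marginal increase, but it cannot explain a large one, and it would not by itself explain falling E-cadherin and rising vimentin.

So we should take the straightforward reading: circPLEKHM3 helps maintain epithelial features and restrains growth and migration in these lines, and losing it produces a shift towards a mesenchymal state. Next, she should confirm that linear PLEKHM3 is unchanged, using primers outside exon 3 and an immunoblot, and verify the circle's resistance to RNase R. She should then restore an siRNA-resistant circle, expecting the changes to reverse, and test whether overexpression has the opposite effect to knockdown. After that, locating the circle in the cell and identifying its microRNA or protein partners will start to tell us how it acts.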